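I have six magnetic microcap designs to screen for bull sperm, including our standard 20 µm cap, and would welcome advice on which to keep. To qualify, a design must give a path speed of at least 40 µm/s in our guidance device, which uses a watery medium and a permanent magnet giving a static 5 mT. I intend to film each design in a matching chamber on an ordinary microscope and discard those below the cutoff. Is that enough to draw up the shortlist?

Put the magnet on the screening microscope, with 5 mT at the sample, or you risk discarding good designs. With standard caps, the field raises path speed about 1.6-fold without appreciably altering beat frequency. A swimmer capable of 48 µm/s in your device would therefore show only about 30 µm/s in your screen and fail. The field might reshape the beat by curbing the head's sideways turning, or the aligned cap might follow a path with less wall drag.

Record each design in the field for three seconds at 500 frames per second. Smooth the positions over about 0.1 seconds and divide path length by time. Note progress toward the target too, if delivery time will matter later.

Avoid simply multiplying all six field-free results by 1.6, as other caps could gain more, less or nothing. To see how each responds, follow about ten of its swimmers with the magnet absent, present and absent again.

Shortlist the designs that reach 40 µm/s with the 5 mT field on.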